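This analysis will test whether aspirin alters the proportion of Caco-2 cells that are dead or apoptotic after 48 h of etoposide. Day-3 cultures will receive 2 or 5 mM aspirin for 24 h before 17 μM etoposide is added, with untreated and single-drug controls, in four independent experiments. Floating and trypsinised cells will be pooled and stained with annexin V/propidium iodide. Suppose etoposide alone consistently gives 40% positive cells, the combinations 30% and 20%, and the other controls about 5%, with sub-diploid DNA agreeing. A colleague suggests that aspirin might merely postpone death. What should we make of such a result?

Annexin V binds the phosphatidylserine exposed on apoptotic cells, and propidium iodide enters cells whose membranes have failed. Together they give a snapshot of the proportion that are dying or dead at harvest. Pooling floating and attached cells keeps detached, dead cells in the count, so a change in adhesion will not pass for protection. Sub-diploid DNA reflects a separate event, DNA fragmentation, and its agreement makes a staining artefact unlikely.

On the supposed figures, etoposide raises the positive fraction from about 5% to 40%, an excess of 35 percentage points. That excess falls to 25 points with 2 mM aspirin and 15 points with 5 mM, reductions of roughly 30% and 60%. Aspirin alone leaves the baseline unchanged. We will compare each combination with etoposide alone, treating the four independent experiments as matched replicates, and report the differences with confidence intervals adjusted for the two comparisons.

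The colleague's suggestion is biologically reasonable. Millimolar aspirin can slow proliferation, and etoposide is most lethal to cycling cells, so some of the spared cells might die later. That would matter for a claim of lasting survival or preserved colony formation. Our question, however, is the proportion dead or apoptotic at 48 h, and a cell whose death has been postponed beyond that time is correctly scored as negative. Delay would be one explanation of the effect, and the measured difference would stand either way, so the design needs no extra time points to answer this question.

We will conclude that **aspirin pretreatment reduces the proportion of dead or apoptotic Caco-2 cells after 48 h of etoposide in a dose-dependent manner**, from 40% to 30% at 2 mM and 20% at 5 mM.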